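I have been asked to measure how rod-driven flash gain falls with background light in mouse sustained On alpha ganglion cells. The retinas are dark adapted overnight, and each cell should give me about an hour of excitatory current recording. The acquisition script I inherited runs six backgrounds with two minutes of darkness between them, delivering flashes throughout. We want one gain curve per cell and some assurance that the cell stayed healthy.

I should collect all dark responses first, at several flash strengths, and monitor health on a repeated dim background. In primate On parasol cells, a circuit nonlinearity suppresses weak responses in darkness and appears to ease after light exposure, even with negligible bleaching. If mouse cells do likewise, my script's later dark blocks could hide rundown or make a stable cell look unstable.

That evidence comes from small macaque samples, so I need to check it here. In fresh tissue, I will compare dark responses before and after a background, using bracketing dim blocks to verify stability. I cannot assume that two minutes resets anything.

I will try 0.05 isomerizations per rod per second as the reference, keeping it only if responses repeat and doubling a weak flash doubles the response. I will measure it immediately after the dark series and after each test background, using identical flashes. Gain is the baseline-subtracted response divided by flash strength. I will exclude stretches where reference gain shifts persistently beyond trial-to-trial uncertainty, and use only the initial block for any dark normalization.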